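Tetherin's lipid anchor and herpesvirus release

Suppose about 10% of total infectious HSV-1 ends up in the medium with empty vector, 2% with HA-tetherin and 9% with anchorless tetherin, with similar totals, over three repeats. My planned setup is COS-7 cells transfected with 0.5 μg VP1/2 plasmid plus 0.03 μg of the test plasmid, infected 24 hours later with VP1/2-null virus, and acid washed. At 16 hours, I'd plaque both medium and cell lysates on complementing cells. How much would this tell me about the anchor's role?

Let's start with which cells can make the virus we count. The null virus needs VP1/2 supplied by plasmid, so infectious progeny come from transfected cells, most of which should also have received the test plasmid. Untransfected neighbours therefore cannot swamp the effect. The acid wash inactivates leftover external inoculum, and the complementing cells let us count the progeny.

Could tetherin simply harm the cells, impair infection or reduce VP1/2 expression? We would then expect total infectious yield to fall, yet our totals are similar. What changes is where the virus ends up, with fivefold less in the medium. The test plasmid is also only about 6% of the DNA, and the anchorless construct imposes a comparable burden. Nonspecific suppression is a poor explanation for this pattern.

Next we ask whether the mutant could fail because too little protein reaches the right membranes. To take us from 2% back to 9%, that shortfall would have to remove nearly all activity. Tetherin truncated before its anchor attachment site keeps its transmembrane segment and dimerizing ectodomain, and generally still reaches the cell surface, so such a large defect is not the likeliest explanation. A blot and surface staining at our plasmid dose would confirm this for our construct. Meanwhile, losing the anchor has a direct mechanical consequence, because a protein held at only one end can no longer bridge the virion and cell membranes.

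So we would have good evidence that tetherin restricts release of infectious HSV-1 in these cells and needs its lipid anchor for most or all of that effect. Release falls by about 80% with the intact protein and returns essentially to baseline without the anchor, and we shouldn't read residual activity into 9% versus 10%. This fits direct tethering, although it doesn't tell us which end enters the virion or exactly where the retained particles sit.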